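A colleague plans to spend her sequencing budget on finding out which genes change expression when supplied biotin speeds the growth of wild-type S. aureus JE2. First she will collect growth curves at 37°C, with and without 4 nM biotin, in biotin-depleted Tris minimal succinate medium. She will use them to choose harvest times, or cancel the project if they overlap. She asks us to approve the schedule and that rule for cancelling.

The rule could cancel a sound project. Under her conditions at 37°C, JE2 gains no detectable speed from the supplement. At 30°C, the same dose removes about a third of its doubling time. Even if she went ahead at 37°C, she could pay to sequence cultures that lack the growth response she wants to study.

She should build the pilot around 30°C. The effect is not consistent between laboratories, so she needs to confirm it in her own strain and medium before ordering libraries. One overnight culture, washed once and diluted to OD600 0.0001, should seed triplicates at 0 and 4 nM biotin at both 30°C and 37°C. Readings every 15 minutes for up to 40 hours will provide doubling times and harvest windows.

Her gene analysis should stay broad, because membrane adaptation is an unproven explanation for the benefit.

We approve the schedule with that revised pilot. If it confirms the gain at 30°C, she should collect RNA there, harvesting both treatments at the same density in exponential growth.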